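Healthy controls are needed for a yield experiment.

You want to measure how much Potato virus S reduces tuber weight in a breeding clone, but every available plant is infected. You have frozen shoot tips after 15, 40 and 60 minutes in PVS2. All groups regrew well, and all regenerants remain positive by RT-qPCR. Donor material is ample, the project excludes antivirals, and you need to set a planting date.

Repeat the freezing with a much longer PVS2 exposure, one that leaves about 3–5% regrowth, and set the date only once a control line is confirmed clean. Your present times probably keep infected cells alive near the meristem.

1. Try 135 minutes at 22°C, flanked by 120 and 150 minutes. Freeze every group, because the solution alone does not clear the virus.
2. Select the time by the proportion forming organized shoots, ignoring tips that merely survive. Do not settle for a moderate decline, or reach low regrowth by shortening exposure. Both can be expected to give more positives.
3. Treat comfortably more than 180 tips. That number gives about a 95% chance of one or more clean plants if roughly one tip in 60 yields one.
4. Assay all regenerants at three months, then assay the negatives again after three months in the greenhouse.

Allow at least six months from the main freeze, plus time for the pilot and for multiplying tubers. Little evidence underlies the timing and yield, so leave room for a second attempt.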